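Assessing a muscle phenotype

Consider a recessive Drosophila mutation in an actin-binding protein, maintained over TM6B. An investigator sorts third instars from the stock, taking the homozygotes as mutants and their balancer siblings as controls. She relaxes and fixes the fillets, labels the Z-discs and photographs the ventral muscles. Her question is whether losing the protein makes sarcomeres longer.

The control siblings carry Tubby. This body-shape marker on TM6B shortens sarcomeres and their filaments, so even normal homozygotes could appear to have long ones. The first remedy is to collect controls of comparable background without Tubby.

Body size needs attention next, because larger third instars tend to have longer sarcomeres. Evidence from different laboratories is mixed, so begin with a pilot plot of sarcomere length against fibre length for each genotype. Use a single muscle, such as VL3, measured between its attachments under uniform pinning.

Before the main experiment, choose a fibre-length interval common to both genotypes. A range of 400–500 µm is a practical starting point. Dissect spare animals, average the qualifying fibres within each larva, and report the number rejected. Verify that the retained fibre lengths are similar before comparing genotypes. Where the mutation itself changes fibre length, give the unrestricted comparison and body masses as well.

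Finally, assay crawling. Muscles that contract less can develop longer sarcomeres, so even a well-controlled difference may be indirect.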